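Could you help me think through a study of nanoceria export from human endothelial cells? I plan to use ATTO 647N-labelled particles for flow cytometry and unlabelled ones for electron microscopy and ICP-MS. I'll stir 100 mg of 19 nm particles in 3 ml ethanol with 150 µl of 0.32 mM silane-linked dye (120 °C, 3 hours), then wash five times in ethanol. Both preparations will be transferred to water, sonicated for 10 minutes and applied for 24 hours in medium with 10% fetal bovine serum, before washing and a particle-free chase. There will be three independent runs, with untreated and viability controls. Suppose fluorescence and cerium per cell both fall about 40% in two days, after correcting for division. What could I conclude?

Combining the two measurements assumes that labelling has not appreciably changed the particles' size, charge or clustering, so it is worth estimating the coverage. You add 48 nmol of dye to 100 mg of ceria. At about 7.2 g/cm³, that is roughly 4 × 10¹⁵ particles, giving at most seven or eight dyes each. On a surface of about 1,100 nm², they cover roughly 1%, which is unlikely to alter behaviour, especially once serum proteins coat both preparations. Moreover, ICP-MS shows the same decline in particles that never carried dye, so labelling cannot explain it.

Cerium cannot be degraded or bleached, you have corrected for division, and your viability controls cover release from dying cells. Provided viability stays high and the three runs agree, you can conclude that the cells release a net 40% or so of their associated nanoceria within two days, consistent with export, and that the labelled particles are a good reporter of that loss.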